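What do calipers really measure on a mouse's cheek? I read that a small tumor there is buried in muscle, and the jaws enclose both. A mouse with almost no tumor can therefore register a respectable volume, even on repeated readings. Any measurement that takes in the surroundings can make very little look like plenty.

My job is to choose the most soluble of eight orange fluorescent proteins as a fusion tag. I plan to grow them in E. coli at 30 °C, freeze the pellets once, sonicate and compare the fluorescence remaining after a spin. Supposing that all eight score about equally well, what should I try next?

My score also takes in more than its name suggests, and such totals flatter the poorest cases most. Dissolved protein is my tumor, and suspended aggregate would be my muscle. A tie could therefore conceal a bad tag. Unlike the muscle, though, my extra material may be put there by my own handling, so I should change the lysis.

Aggregated fluorescent protein can still glow, and sonication probably chops it finely enough to escape pelleting. I'll rock fresh pellets in the mild detergent B-PER, 4 mL per gram, for 15 minutes without sonication, then spin above 20,000 × g for 10 minutes. I'll rank by supernatant fluorescence over supernatant plus pellet, at equal volumes. Since labs disagree about this effect, I'll also sonicate half of each culture, including an mEGFP control. If mEGFP extracts fully either way, candidates that extract well only with sonication become suspected aggregators.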